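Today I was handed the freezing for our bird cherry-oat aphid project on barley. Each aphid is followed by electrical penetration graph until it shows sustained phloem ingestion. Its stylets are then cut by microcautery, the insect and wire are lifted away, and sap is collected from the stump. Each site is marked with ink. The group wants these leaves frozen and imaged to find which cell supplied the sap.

My first thought is to pour liquid nitrogen straight onto the marked site. Could that cost me the stylets?

It could if a feeding aphid were still attached to them. The stream tends to knock the insect off, and its body pulls the stylets out as it goes. That is when I would hang the aphid beneath the blade and pour on the opposite face.

Here, though, the stylets have been cut and the insect removed before I arrive. What remains is a tiny stump, with the rest of the bundle lodged in tissue. There is no body or tether to pull on it, so a rotating mount would gain me nothing.

I will photograph each site, pour directly onto the leaf as it lies, and cover it with powdered dry ice. The frozen piece will go into 95% ethanol at dry ice temperature for at least two days, followed by at least a day at −20 °C. After slow warming, I can locate the stump from the photograph and trace the bundle to its tip, recording any unclear cell as uncertain.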